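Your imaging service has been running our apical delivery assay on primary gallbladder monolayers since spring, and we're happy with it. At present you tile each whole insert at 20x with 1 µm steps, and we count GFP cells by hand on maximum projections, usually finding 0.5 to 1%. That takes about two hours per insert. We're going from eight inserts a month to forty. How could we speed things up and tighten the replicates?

I'd automate the counting and move to a 10x survey, but first check where your positives sit. Primary cultures can carry unpolarized cells on top of a sealed monolayer. They meet the dose first, look like part of the sheet in projections, and could account for much of a 0.5 to 1% signal.

That may not apply to your cultures, so let's inspect side views of your existing stacks, then stain a few inserts for nuclei, ZO-1 and E-cadherin. Count positives sharing their neighbours' junctional belt as a percentage of cells in the sheet, and tally overlying and ambiguous cells separately. Before discounting overlying positives, check undosed inserts, earlier time points and apical washes, since cells can be extruded after delivery.

For the whole-insert survey, we would use a nuclear stain plus GFP, a focus map to follow the membrane, and three to five planes about 4 to 5 µm apart. That should take roughly 10 to 20 minutes per insert. We could then segment nuclei with StarDist or Cellpose and score GFP around each one, using a threshold set by the same rule from each batch's vehicle controls. You would review a gallery of positives to reject debris. If overlying positives are rare, a few fine stacks per condition will suffice. Otherwise, we'd add 1 µm stacks in preselected fields on every insert and score from those.

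Before switching, let's image six to eight inserts both ways, including negatives and weak positives, to check that 10x doesn't lose dim cells. We can test the counting and wider spacing on your existing stacks first. If sensitivity drops, the fallback survey is 20x with 3 µm steps over evenly spaced tiles, or anti-GFP staining.

Be careful about sampling less area, because counting error depends on the number of positives within the sheet. One hundred gives about 10% relative standard error and 400 gives 5%, which at 0.5% means scoring 20,000 and 80,000 cells respectively.

Since you already count whole inserts, much of your remaining scatter probably comes from culture and dosing. Fix the passage range and days after confluence, set a minimum resistance before dosing, and dose from one master mix. Use three inserts per condition, spread conditions across plates, and include a reference formulation in every run. Treat donors or independent preparations as your biological replicates.

Flow cytometry is a reasonable alternative once imaging shows that overlying cells contribute little, though you lose the spatial information and comparability with your data since spring.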